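Whatever I do to make a sample accessible or clean may also remove its most vulnerable parts. Today's reading offers two examples. Protease helps antibodies enter schistosome larvae, but probably also chews away their targets in nerves. The cilia still stain, so the animal appears properly labeled with its nervous system missing.

In myosin purification, the motor can emerge with one firmly bound accessory chain and without the calmodulin that supports full speed. Washing is the likely culprit, and supplying calmodulin revives the motor. One case involves digestion and the other dissociation, but both leave something incomplete that looks whole.

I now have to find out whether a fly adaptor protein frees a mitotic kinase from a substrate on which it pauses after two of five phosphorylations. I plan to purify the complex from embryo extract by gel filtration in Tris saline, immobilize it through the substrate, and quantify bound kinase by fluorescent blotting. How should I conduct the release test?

Gel filtration keeps large partners together while leaving dissociated small molecules behind. The protein pair is my stained cilia or tightly bound chain, and ADP is what may be missing. If the adaptor promotes ADP departure, an emptied kinase would accept ATP unaided and I would wrongly reject the adaptor. This probably happens with aPKC–Par6–Lgl, though I can only suspect it here.

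Myosin suggests the remedy, since a dissociated ligand can be returned. I'll incubate half the beads with 10 µM ADP and 10 mM MgCl₂, then, without rinsing, give portions of each half buffer, 100 µM ATP, adaptor, or both. Because ADP also competes with ATP, I'll titrate their ratio and then fix it across loaded reactions. If the suspicion holds, preloading should suppress release by ATP alone, and the adaptor should bring it back.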